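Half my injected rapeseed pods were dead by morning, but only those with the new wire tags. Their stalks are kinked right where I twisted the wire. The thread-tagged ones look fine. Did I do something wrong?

Yes, but it's easily fixed. The twisted wire almost certainly crushed the stalks and cut off the pods' water supply. Since the thread-tagged pods are fine, there's no reason to change your injections.

Go back to loose loops of thread, or hang a light tag on the main stem and mark each stalk with a dot of paint. Snip off any remaining wires today, supporting the pod as you cut, because untwisting can do more damage. Leave out survivors with kinked stalks, as their seeds may fill poorly.

Inject replacements at the same age after flowering, and check whether the losses fell mostly on one construct, so that you can even up the numbers.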